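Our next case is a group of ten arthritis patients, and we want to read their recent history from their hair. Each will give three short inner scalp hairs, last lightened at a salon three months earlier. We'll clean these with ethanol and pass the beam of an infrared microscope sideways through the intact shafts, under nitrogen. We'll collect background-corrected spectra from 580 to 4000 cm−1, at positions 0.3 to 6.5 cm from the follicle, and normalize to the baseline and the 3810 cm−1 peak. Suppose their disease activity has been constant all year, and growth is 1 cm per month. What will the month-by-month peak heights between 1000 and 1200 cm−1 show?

Constant disease activity would suggest a flat profile, provided every segment had been treated alike. At 1 cm per month, however, only the first 3 cm or so has grown since the salon visit. Everything beyond has been lightened.

Lightening oxidizes the disulfide bonds of cystine to cysteic acid, whose sulfonate group absorbs strongly near 1040 cm−1 and also near 1175 cm−1. Intermediate oxidation products contribute near 1075 and 1120 cm−1. All fall within the chosen window. Bleach penetrates the cortex, so a beam crossing the shaft will record the change, even in inner scalp hairs if the treatment reached them. Ethanol cannot remove this covalent modification, and normalizing at 3810 cm−1, where keratin barely absorbs, cannot cancel it.

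Ordinary weathering and measurement scatter could also produce differences along the shaft. To obscure the pattern they would have to rival bleaching, which commonly raises cysteic acid severalfold. Six months of wear on sheltered hair should add only a gentle slope, and scatter would not place a step at the same position across patients.

The peak heights should therefore be low and fairly level for the latest three months, then rise sharply at roughly 3 to 3.5 cm, allowing for hair still beneath the skin during treatment, and stay high to 6.5 cm. The step will be clearest near 1040 cm−1. It dates the salon visit, although it could be mistaken for a change in arthritis three months ago. Only the regrowth should be compared, and a six-month history requires untreated hair.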